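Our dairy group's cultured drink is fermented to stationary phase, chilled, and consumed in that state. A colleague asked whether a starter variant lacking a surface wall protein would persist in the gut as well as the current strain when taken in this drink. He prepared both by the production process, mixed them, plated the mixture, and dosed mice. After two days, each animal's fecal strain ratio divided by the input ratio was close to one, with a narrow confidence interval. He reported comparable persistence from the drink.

His comparison supports that report. Stationary cultures can mislead when someone wants to know how much an envelope gene contributes to colonization in general, because some mutants are abnormal only while growing. That question calls for an exponential-phase inoculum as well. Here, the question concerns a drink that delivers stationary cells, and he tested cells in exactly that state. Any protection they gain from it is part of the product's real performance, so dosing more mice with growing cells would not change the answer.

The usual analysis should go ahead. He has already corrected each animal's variant to parent ratio using the plated input, which avoids relying on optical density. He should average the logarithms of those competitive indices, calculate the confidence interval on that scale, and convert back to report a geometric mean with its interval.

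The final sentence can read: "When given as stationary-phase cells in the cultured drink, the variant and the current strain were recovered comparably from mice at two days." No further experiment is needed for that claim.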